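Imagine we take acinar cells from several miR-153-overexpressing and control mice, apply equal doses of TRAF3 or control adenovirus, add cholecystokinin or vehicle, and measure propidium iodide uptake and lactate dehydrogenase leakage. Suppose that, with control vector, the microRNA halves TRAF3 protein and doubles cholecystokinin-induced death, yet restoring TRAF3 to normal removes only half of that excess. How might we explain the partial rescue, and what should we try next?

If I set cholecystokinin-induced death in control cells at 1, miR-153 takes it to 2, and restoring TRAF3 brings it to 1.5. I want to know whether that remaining 0.5 could be technical.

Adenovirus can stress primary acinar cells, but every group receives the same dose, and the doubling was itself measured with control vector. Vehicle wells also reveal any basal toxicity. To explain the remainder, the virus would have to sensitise the miR-153 cells selectively and substantially, or the TRAF3 preparation would have to be much more toxic. Nothing here suggests either, so I'd set that aside.

I also wonder whether normal TRAF3 on a blot hides a mixture of uninfected and overexpressing cells. That would need something like half the cells to be missed, whereas adenovirus usually transduces acinar preparations efficiently. It seems a less likely explanation, and staining for the introduced TRAF3 would check it easily.

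My reading is that TRAF3 loss accounts for part of the extra death, roughly half under these conditions, and that other miR-153 targets probably supply the rest. A microRNA normally represses many transcripts, so restoring one has no reason to give complete rescue. The pathways may interact, so I wouldn't treat that fraction as an exact partition.

Next I'd titrate a TRAF3 construct lacking the microRNA binding site, keeping total virus constant, to confirm that rescue plateaus. I'd also halve TRAF3 in control cells, expecting only part of the miR-153 phenotype. A miR-153 inhibitor should rescue more fully, and if it doesn't, I'd suspect lasting changes from overexpression in the mouse. Finally, I'd look for seed-matched transcripts that stay repressed after TRAF3 restoration, validate them with wild-type and mutant 3′UTR reporters, and restore the best candidates alongside TRAF3 to see whether both death readouts return to control levels.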